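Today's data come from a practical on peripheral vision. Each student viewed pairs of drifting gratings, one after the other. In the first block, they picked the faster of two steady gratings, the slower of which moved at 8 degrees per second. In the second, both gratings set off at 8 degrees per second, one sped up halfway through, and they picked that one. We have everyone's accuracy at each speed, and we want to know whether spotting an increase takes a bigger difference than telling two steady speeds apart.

The usual approach is to divide the whole step by its starting speed and set that beside the ordinary Weber fraction. Its flaw appears when the step runs from below the comparison speed to equally far above it. The intervals then end only half a step apart, so quoting the whole step makes an equally sensitive viewer seem roughly 1.4 to 2 times worse, even before you divide by that low starting speed.

Now look at where our gratings begin. Both start at 8. A step from 8 to 10 has a size of 2, and it also ends 2 above the other grating. The starting speed is the standard, too. So the usual calculation is right, and we halve nothing.

First, keep everything in degrees per second and fit each student's accuracy in the second block against the whole step, s. Next, fit the first block against Δ, the faster speed minus 8. Read both curves at 75% correct, and plot s/8 next to Δ/8.

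Then take s/Δ for each student. Average the logarithms, put a confidence interval around that mean, and convert back. If the interval lies above 1, the class needed a bigger difference in the change task. If it includes 1, look at its width before you say the tasks are alike.

We should also check the steady block, because a faster grating drifts farther in the same time. Mix in some pairs with equal speeds, where one runs longer and so drifts farther, and compare the choices with 50% using a binomial test. Calling the longer one faster suggests that you were judging distance. Calling the shorter one faster suggests duration.

Finally, be modest about mechanism. You could have noticed the step, or you could have compared final speeds. To isolate the step, we would run this again with widely varying base speeds.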